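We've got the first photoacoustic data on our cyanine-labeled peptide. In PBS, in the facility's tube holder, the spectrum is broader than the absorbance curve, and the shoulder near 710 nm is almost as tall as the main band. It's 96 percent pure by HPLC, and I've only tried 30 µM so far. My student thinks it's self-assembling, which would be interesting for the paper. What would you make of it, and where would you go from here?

Your student may well be right about aggregation, since a strong blue shoulder is typical of stacked cyanines (H-aggregates). But the dyes often stack by themselves at 30 µM in PBS, so this doesn't yet show peptide-driven assembly. Stacking also quenches fluorescence, which can make the shoulder stronger in photoacoustics than in absorbance. The tube could contribute too: ICG sticks to PTFE and seems to aggregate there, evening out and redshifting its bands, though your conjugate may differ. The other candidates are flattening of the main peak by strong absorption or saturation, and bleaching during the sweep.

I'd work in this order:

1. Check your cross-sections. A ring where a stable absorber such as nickel sulfate looks filled suggests dye on the wall, so try another tube material.
2. Run twofold dilutions from 30 to about 1 µM, measuring both spectra on the same solutions, with a short-path cuvette where needed. A shoulder that shrinks in both supports aggregation.
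3. Repeat 30 µM in 50% methanol or with 0.1% Tween 20. A collapsing shoulder and recovering fluorescence are your quickest evidence of stacking.
4. If only the photoacoustic spectrum is odd, try a narrower tube, half the pulse energy and a reversed sweep, to test attenuation, saturation and bleaching respectively. A narrower tube should worsen a wall effect. Use fresh tubing, as cyanines stick.
5. Compare free dye and, ideally, a labeled scrambled peptide. If yours stacks at much lower concentrations, look for structures by light scattering or electron microscopy, including the unlabeled peptide.

Before building the paper around it, check the spectrum in serum, where albumin may break up the assemblies.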